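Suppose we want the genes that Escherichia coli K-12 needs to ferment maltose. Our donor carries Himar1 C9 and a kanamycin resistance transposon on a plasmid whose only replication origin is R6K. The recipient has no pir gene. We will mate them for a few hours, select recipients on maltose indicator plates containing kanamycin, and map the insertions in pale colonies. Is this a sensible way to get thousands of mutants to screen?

It is. Whenever you choose a transposase, ask how long the cells must live with its gene. That question has real consequences in Chlamydia trachomatis, where, in one strain at least, transformants holding C9 and its transposon on a replicating plasmid die out during selective passage. There you would use the milder E137K enzyme, so that you still had a culture to induce.

Now look at our origin. R6K needs the Pi protein, the product of pir, and our recipient cannot make it. The plasmid arrives, expresses transposase briefly and is diluted away as the cells divide. We never ask a recipient to maintain it. What we select is a transposon that has already moved into the chromosome.

With such a short opportunity, high activity is just what we want. E137K has less than half of C9's activity in E. coli, so substituting it would simply cost us mutants. We keep C9, plate straight after mating and pick our pale colonies.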